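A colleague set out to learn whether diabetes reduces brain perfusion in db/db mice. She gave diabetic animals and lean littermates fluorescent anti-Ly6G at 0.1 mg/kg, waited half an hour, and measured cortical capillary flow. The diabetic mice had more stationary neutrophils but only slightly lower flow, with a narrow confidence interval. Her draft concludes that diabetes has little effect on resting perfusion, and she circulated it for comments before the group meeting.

The conclusion needs a measurement made without antibody. In amyloid mice, a labelling dose can improve flow while leaving neutrophil numbers intact, probably because the cells grip the endothelium less well. Healthy controls have little stalling and so gain little. If her diabetic mice respond similarly, she has partly treated the deficit she meant to measure. Matched doses and a narrow interval offer no protection, and the neutrophils still stuck say nothing about those that left.

The amyloid evidence is thin and inconsistent across laboratories, and its extension to diabetes needs testing. She should take fresh, age-matched mice of both genotypes and record flow with plasma dye alone, scoring stalls from stationary dark cells. That comparison gives the deficit to publish. She should then give her usual antibody dose or an isotype control, track the same vessels through her normal imaging period, and test whether the treatment effect depends on genotype.

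Until then, the draft should say "deficit after anti-Ly6G, probably underestimating the untreated deficit". She should not import a correction factor from amyloid work.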